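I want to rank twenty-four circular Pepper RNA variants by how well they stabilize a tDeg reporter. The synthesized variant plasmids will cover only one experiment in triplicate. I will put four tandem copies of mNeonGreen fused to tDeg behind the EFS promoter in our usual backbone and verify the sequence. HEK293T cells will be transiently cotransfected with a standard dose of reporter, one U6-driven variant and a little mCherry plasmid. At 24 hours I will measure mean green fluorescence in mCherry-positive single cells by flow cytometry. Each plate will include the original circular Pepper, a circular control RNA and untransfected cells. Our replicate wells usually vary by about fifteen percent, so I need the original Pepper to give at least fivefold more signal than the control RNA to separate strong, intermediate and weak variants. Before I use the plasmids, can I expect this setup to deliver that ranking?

My fivefold requirement depends as much on how dark the control cells are as on how bright Pepper makes them. Gating on mCherry removes most untransfected cells, and triplicates with fifteen percent variation give a standard error near nine percent, which is adequate if the range is wide. Sequencing will catch a repeat lost during cloning. Four fluorophores should also help lift the stabilized signal above autofluorescence, which my untransfected wells will measure.

What will still be green when there is no Pepper? Each reporter carries four tightly folded fluorescent domains and only one degron, at the C terminus. Any product that ends early, or is released by incomplete proteolysis, can fluoresce without responding to the RNA. A correct plasmid sequence does not exclude either. Transient transfection also gives some cells a very large plasmid load, and those cells may make reporter faster than they can clear it. EFS is a moderate promoter, but I have no measurement showing that it is weak enough at our standard dose. Because I am taking a mean, a bright minority could dominate the control value.

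That background would add to every well. Suppose a fully responsive reporter gave 5 units with control RNA and 100 with Pepper, a twentyfold range. An extra 20 unresponsive units would make those readings 25 and 120, already below fivefold. Variants worth 50 and 70 would read 70 and 90, and their separation would shrink relative to the noise. The controls on each plate would reveal the compression, but only after I had spent the variant plasmids.

I cannot tell how large this background will be, so the setup might work, but I cannot yet count on it for the ranking. I will keep the variants in the freezer and run a pilot using only the original Pepper and control RNA, comparing the four-copy reporter with a single-copy version across several doses. The twenty-four variants go in once one condition reproducibly clears fivefold, with its Pepper signal well above autofluorescence.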